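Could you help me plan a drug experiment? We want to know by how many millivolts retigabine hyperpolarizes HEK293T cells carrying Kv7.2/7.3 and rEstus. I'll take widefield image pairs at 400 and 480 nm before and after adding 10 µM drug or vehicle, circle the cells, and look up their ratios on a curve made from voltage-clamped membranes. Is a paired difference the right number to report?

Yes, once the voltages are measured properly. Circling entire cells captures internal spots that stand out at 400 nm while hardly appearing at 480 nm. These depress the ratio and bias voltages toward depolarization, and the error need not cancel on subtraction.

At each time point, select clearly labeled peripheral membrane that is free of spots in both channels. Apply that one selection to both images and take (F480 − background480)/(F400 − background400). Treat your clamped cells likewise. Convert to millivolts first, then report each cell's after-minus-before change alongside the vehicle result.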